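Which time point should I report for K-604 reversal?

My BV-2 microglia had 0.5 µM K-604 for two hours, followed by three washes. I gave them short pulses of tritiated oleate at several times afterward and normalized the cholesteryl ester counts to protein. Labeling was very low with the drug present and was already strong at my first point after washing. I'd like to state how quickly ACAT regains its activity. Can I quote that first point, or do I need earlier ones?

Best answer: Ester labeling in a living cell depends on two things, the amount of active ACAT and the cholesterol within its reach. Your treatment changed both. Even five minutes of inhibition leaves enough extra substrate to push labeling past vehicle after washout, so earlier pulses won't settle this. Nor will switching your denominator to triglyceride counts or total cholesterol, since neither tracks the pool beside the enzyme.

Repeat the time course using lysates in cholesterol-rich mixed micelles. These swamp the substrate difference, while prior K-604 inhibition still shows after detergent treatment and dilution.

1. Seed six-well plates in triplicate for each treatment and time. Take a prewash set, wash K-604 and vehicle cells the same way, and harvest at 15, 30, 60, 90 and 120 minutes.
2. Give each well 75 µL lysis buffer (1 M KCl, 2.5% CHAPS, 1 mM EDTA, 50 mM Tris, protease inhibitors). Assay an aliquot for protein.
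3. Pipette 10 µL lysate into 100 µL micelles made with 1.8 mM cholesterol, 9.3 mM taurocholate and 11.1 mM phosphatidylcholine. Vortex and rest the tubes on ice for five minutes.
4. Supply about 10 nmol radiolabeled oleoyl-CoA on albumin, and shake at 37°C for precisely ten minutes.
5. Quench and extract in chloroform:methanol (2:1) with 50 µg unlabeled cholesteryl oleate. Develop a TLC plate in 90:10:1 petroleum ether:diethyl ether:acetic acid, then count the cholesteryl ester spot.
6. Subtract blank dpm and divide by (dpm per pmol × minutes × mg protein in the reaction). Report each result as a percentage of its time-matched vehicle.

Make sure the reaction is linear in time and protein, and include an unwashed dose series to demonstrate graded inhibition. Plan for recovery over roughly an hour, although that timing may not transfer to your cells. Should this curve also overshoot, test whether cholesterol is saturating and whether ACAT levels changed.

Keep your pulse data as a measure of cellular esterification flux.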